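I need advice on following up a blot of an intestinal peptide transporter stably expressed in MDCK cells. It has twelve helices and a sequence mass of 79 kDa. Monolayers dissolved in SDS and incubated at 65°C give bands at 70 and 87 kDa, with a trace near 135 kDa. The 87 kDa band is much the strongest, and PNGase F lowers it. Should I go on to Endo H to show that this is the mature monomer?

Patterns like yours can arise as the sample denatures. In SDS at 65°C, hydrophobic chains may stick together irreversibly, leaving most of the signal in a tight band roughly a quarter above the monomer. The remaining monomer binds SDS atypically and runs below its sequence mass despite its sugars. Aggregates carry glycans too, so your PNGase F shift cannot distinguish the two.

Postpone Endo H and compare preparations first. Freeze-thaw fresh cells with protease inhibitors, then sediment membranes for 30 minutes at 100,000 g and 4°C. Rotate them overnight at 4°C in buffered saline, inhibitors and 1% dodecyl maltoside. Recentrifuge and let the supernatant stand overnight in reducing SDS sample buffer at room temperature. Run it against a heated SDS lysate of matching cells.

Should 87 and 135 kDa give way to 70 kDa in the gentle lane, treat them as probable aggregates, although this will not reveal their composition. Unchanged bands may be authentic forms. Then digest gentle extract, denatured at 37°C, with each glycosidase. Include an enzyme-free tube, since that incubation alone can cause aggregation.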